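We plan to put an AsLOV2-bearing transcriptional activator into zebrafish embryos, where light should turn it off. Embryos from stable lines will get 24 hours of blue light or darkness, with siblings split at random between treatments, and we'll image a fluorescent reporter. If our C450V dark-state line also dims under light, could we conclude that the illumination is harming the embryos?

Differences between clutches would be most people's worry, but randomly splitting siblings deals with those.

Your inference rests on a small lesion being equivalent to complete removal. Often a little function survives, and a little can be plenty. Deleting an enzyme that supplies an E. coli surface sugar barely reduces the potassium leakage caused by colicin N, which needs that sugar, possibly because some receptor remains.

Your reporter has a whole day to register any surviving light response. You could therefore diagnose toxicity, and dim a harmless lamp, when the mutant was simply switching.

So no, you couldn't. In cultured human cells, C450V can switch about twentyfold overnight, compared with about 150-fold for wild type. Findings vary among labs, and in fish it needs testing. Illuminate embryos carrying the activator without AsLOV2 in exactly the same way. If they hold steady while C450V dims, suspect residual switching. For the dark-state control, try Q513L first, and require a background-subtracted dark/light ratio near one, with brightness like the parent line's in darkness.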